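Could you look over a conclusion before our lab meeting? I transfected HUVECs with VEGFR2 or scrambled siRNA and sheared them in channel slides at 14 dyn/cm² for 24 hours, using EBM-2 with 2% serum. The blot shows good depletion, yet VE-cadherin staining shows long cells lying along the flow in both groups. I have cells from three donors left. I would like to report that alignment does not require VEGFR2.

Reporting that now would turn a result about one medium into a claim about HUVECs generally. VEGFR2 knockdown spares alignment and elongation in EBM-2 with 2% serum, although shear still phosphorylates the receptor there. In M199 it impairs both, with or without growth supplements.

Split each donor's cells among scrambled, VEGFR2 and Tie-2 siRNA. Tie-2 is required in both media, so it shows that your assay can detect a defect. Four hours before flow, move half the slides into M199 and half into EBM-2, each with 2% serum. Run all at 15 dyn/cm² for 24 hours, watching for slight detachment of Tie-2 knockdowns in M199.

Fit ellipses to over 500 cells from at least five fields per channel. Summarize axis ratio and the parallel and perpendicular fractions per channel, then test the interaction between medium and knockdown.

The evidence for this medium effect comes from one laboratory, so estimate its size in your own cells. For the meeting, say that you saw no requirement in EBM-2 with 2% serum.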